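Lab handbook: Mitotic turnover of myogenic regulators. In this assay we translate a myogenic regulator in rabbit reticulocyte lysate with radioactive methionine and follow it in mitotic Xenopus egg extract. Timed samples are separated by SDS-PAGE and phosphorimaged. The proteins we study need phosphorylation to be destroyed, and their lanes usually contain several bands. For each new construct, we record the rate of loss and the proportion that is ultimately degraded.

A protein made in reticulocyte lysate may already be phosphorylated at time zero. This can speed its passage through degradable intermediates to a protected, hyperphosphorylated form, so direct addition may understate degradation. The precedent is a single muscle factor, so check every new protein.

1. Split the translation and leave one portion untreated, to measure the bias.
2. Give another portion alkaline phosphatase on agarose for 30 minutes at 37°C, with enough beads to leave only the fastest band. Free enzyme would contaminate the extract. A plain-bead portion controls for handling.
3. Desalt each on a 6 kDa spin column in 20 mM Tris-HCl, pH 7.5, to remove beads and free label.
4. Combine 2 µL with 18 µL of the same extract at 25°C. Match counts and lysate content, since lysate kinases persist.
5. Withdraw 2 µL samples over an hour. Express all bands together relative to time zero, because shifted protein is still present.
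6. Compare endpoints and rates. Later arrival at the top band and fuller destruction after treatment reveal the bias. Otherwise, drop the treatment.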